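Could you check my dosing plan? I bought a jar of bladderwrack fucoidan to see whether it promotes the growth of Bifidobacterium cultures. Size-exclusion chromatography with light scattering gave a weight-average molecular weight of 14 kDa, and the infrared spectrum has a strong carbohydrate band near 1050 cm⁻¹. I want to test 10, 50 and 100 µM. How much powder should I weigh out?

Normally you would multiply molarity by molecular weight, but that assumes the jar contains fucoidan. A powder with none can give a plausible size, and mannitol also absorbs near 1050 cm⁻¹. Mannitol or glucose could even feed your cultures and imitate a prebiotic effect. First confirm fucose and sulfate in the untreated powder.

1. Reopen the spectrum and look for sulfate at 1210–1260 cm⁻¹. Its absence is a strong warning.
2. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose should be a major component per gram of powder. An unhydrolyzed aliquot will reveal free sugars.
3. Obtain carbon and sulfur by combustion. Sulfates per sugar are about 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

If all three support fucoidan, calculate your doses. If fucose or sulfate is missing, replace the jar. Meanwhile, record only the lot and mg/mL, marked "sold as fucoidan, identity unverified."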